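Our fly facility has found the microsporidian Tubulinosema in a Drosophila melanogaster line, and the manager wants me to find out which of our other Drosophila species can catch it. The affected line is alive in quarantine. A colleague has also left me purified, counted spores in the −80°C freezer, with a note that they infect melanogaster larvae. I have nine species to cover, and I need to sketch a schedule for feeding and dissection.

The answer that matters most is "this species did not become infected," because the facility will relax its precautions on that basis. Those tubes cannot support that answer. Storage can leave spores able to infect an easy host yet unable to establish in a difficult one, so a good melanogaster control could sit beside a false negative. My schedule has to revolve around purification day.

First, I will keep the quarantined line going as my source and time egg collections so that all the larvae are ready together. On the day, I will purify, filter out fly debris, count and feed, with only a brief wait on ice. I know of no storage interval that is established as safe.

Every species gets equal doses from that preparation, at both a standard and a higher level, with at least two strains each. Melanogaster and spore-free vials go alongside. I will aim for three rounds, purifying anew each time. If slow breeders need another date, they get another preparation and their own controls.

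I will look for meronts and spores once infection is normally evident in melanogaster, and reserve animals for a later look at negatives. My sheet needs spore age, storage history, number infected and number examined.

Any positive from the old tubes counts, but any negative needs repeating fresh. Infection with fresh spores alone means weakly susceptible. Otherwise I will write "no infection detected," state the conditions, and give 3/n as the approximate 95% upper bound. Sixty clean flies would mean about 5%, for that inoculum only.

This concern rests on very limited nematode evidence and may not hold in flies. I can check by testing one preparation before and after the intended storage time, with matching doses and strains. I would include the least susceptible species that fresh spores infect, then keep it as my sensitivity control.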